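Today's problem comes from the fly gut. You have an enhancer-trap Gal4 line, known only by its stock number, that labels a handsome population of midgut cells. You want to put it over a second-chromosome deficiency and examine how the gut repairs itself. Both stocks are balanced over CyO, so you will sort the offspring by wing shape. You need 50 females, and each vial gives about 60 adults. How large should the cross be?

You probably said five vials, since CyO homozygotes die and a third of the rest have straight wings. But that assumes the driver harms nothing. An enhancer trap can disrupt the gene it lands in, and your deficiency might remove the other copy.

Remember the ovarian driver 109-30-Gal4. Nothing in its name tells you that it is inserted in *sickie*, or *sick*, yet it fails to complement the lethal allele sick^NP0608. Cross those two balanced stocks and you expect about zero straight-winged adults. That driver has to be handled as a *sick* mutant chromosome.

So first, find your host gene. If nobody has mapped the line, use splinkerette PCR. Cut genomic DNA with BstYI, ligate adaptors, run two nested rounds of PCR, and sequence the flanking fragment. Then see whether your deficiency uncovers that gene.

Second, confirm the assignment. Test complementation against a lethal allele, and compare the expression pattern with that of an independent Gal4 insertion in the gene.

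Third, pilot your actual cross. With full viability, the chance of no straight wings among n adults is (2/3)^n, about three in ten thousand for twenty flies. If you see none, the approximate 95% upper limit on their frequency is 3/n. Test each pairing, since even the *sick* result covers only one allele and came without counts.

Fourth, scale up only if the class survives. At viability v relative to curly siblings, its fraction is f = v/(2 + v), and N females at A adults per vial take 2N/(Af) vials. Many drivers are harmless, and then five is right on average. At half viability you need about nine. At zero, no number is enough.

Fifth, redesign a lethal combination. Cross the driver to a reporter for imaging, or use RNAi restricted by temperature-sensitive Gal80 or marked clones for function. Always give controls the driver, because its host gene may matter in the very cells you are studying.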